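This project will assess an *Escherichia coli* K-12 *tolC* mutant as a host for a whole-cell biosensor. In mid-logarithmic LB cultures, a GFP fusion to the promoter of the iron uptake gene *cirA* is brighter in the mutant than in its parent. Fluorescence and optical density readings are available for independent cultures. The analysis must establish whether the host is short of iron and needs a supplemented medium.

**Rationale.** One Fur target can rise through another regulator. In efflux-deficient *Vibrio cholerae* in LB, CpxR elevates *hutA* while other Fur targets remain unchanged. Both added iron and loss of siderophore synthesis switch Cpx off, so rescue by iron would not establish a need for supplementation. That evidence comes from one background, and we will test whether it applies here.

**Procedure.**

1. We will first review which regulators besides Fur control each candidate promoter.
2. We will measure *cirA*, *fhuF*, *entC* and *fiu* fusions under identical conditions. For each, we will divide background-corrected fluorescence by optical density and calculate the mutant-to-parent ratio with a confidence interval.
3. A *cpxP* fusion will report Cpx activity.
4. The primary comparison will repeat the panel in the parent, the *tolC* mutant and a *cpxR* deletion of each. It will show which differences survive without CpxR.
5. To confirm that the fusions detect limitation, all four strains will receive dipyridyl, starting near 130 µM for an hour, with and without equimolar iron. The deletions matter because chelation can itself activate Cpx.
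6. We will follow growth in low-iron and supplemented media, with and without enterobactin synthesis. If removing synthesis cures a defect, we will suspect toxicity from retained siderophore.

**Decision rules.** Several targets remaining elevated without CpxR will support Fur derepression and justify trying a supplement to correct iron supply. A lone increase that disappears without CpxR will be attributed to Cpx, and we will report no evidence of iron limitation in LB. A lone increase that persists will prompt a search for another regulator. With *cirA* alone, we will report only increased expression.

**Scope.** Conclusions will cover the medium and growth phase tested. A flat panel will not exclude local iron loss from respiratory proteins.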